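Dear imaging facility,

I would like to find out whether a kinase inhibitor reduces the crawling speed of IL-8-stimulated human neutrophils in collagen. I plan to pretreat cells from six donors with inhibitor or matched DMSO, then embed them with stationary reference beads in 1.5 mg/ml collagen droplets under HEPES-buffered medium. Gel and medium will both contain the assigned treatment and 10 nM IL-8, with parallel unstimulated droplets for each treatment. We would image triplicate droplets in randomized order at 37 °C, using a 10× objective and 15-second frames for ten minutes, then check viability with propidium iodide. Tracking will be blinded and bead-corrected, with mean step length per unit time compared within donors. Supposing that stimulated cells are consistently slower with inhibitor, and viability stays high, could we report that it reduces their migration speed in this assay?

Stimulated neutrophils crawl through collagen at roughly 5 to 15 µm per minute, giving steps of about 1 to 4 µm every 15 seconds. A typical 10× image has pixels of roughly 0.6 to 1 µm, and the centre of a cell can be located to a fraction of that. Steps should therefore exceed localization noise while remaining shorter than a cell diameter, which makes linking reliable. Jitter adds proportionally more apparent movement to slow cells, so it would tend to understate inhibition. The beads correct for stage and gel drift.

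Turning could masquerade as slowing if frames were too far apart. However, neutrophils generally hold a direction for around a minute, spanning several frames, and ten minutes provides forty steps. Projection into two dimensions underestimates speed, but should do so similarly in both groups because no gradient is imposed. Fast cells may leave focus sooner, which again would tend to narrow the difference.

Chemical supply is another possible limit. Diffusion into a millimetre-scale gel would take tens of minutes or longer, but IL-8 and inhibitor are already present in both gel and medium, so neither has to diffuse in and neither washes out. At 10 nM, each microlitre holds about six billion IL-8 molecules, against roughly a hundred million receptors on a thousand or two cells, making substantial depletion unlikely. Responses may wane through desensitization, but randomized order prevents waiting time from consistently favouring one treatment. HEPES limits pH drift, and matched DMSO covers the solvent. Propidium iodide misses early apoptosis, though that usually takes hours and would bear on the explanation for slowing more than its measurement.

The remaining risk of a spurious reduction is low, so the experiment can go ahead as planned. The supposed result would support reporting, with good confidence, that the inhibitor reduces migration speed in this assay. The unstimulated droplets will help show whether the effect extends to basal movement.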